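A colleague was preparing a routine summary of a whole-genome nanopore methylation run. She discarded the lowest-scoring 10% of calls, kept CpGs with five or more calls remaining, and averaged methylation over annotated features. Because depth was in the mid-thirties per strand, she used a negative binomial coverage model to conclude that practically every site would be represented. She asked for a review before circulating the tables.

The claim of completeness needs a direct count. Her model gives every call the same chance of rejection, but the caller probably struggles with certain positions in nearly every read. Those positions can vanish while mean depth barely moves. Until she has counted, she should allow for about 10% of CpG-island sites being lost, on top of those with too few reads. A higher average failure rate in the model will not capture this, and more sequencing may help little. The missing sites also seem to be mostly unmethylated, so her averages may be too high.

I recommend the following revision.

1. Apply one confidence threshold to the whole genome. Record total calls N and passing calls V for every site, treating strands as the final tables do.
2. Within each context, divide the number of sites with N ≥ 5 and V < 5 by the number of all sites. Do this for islands, GC-content bins, and promoters above and below an observed-to-expected CpG ratio of 0.6. Show N < 5 separately. This is the most important addition.
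3. Base any statement about power on the actual distribution of V in the regions of interest.
4. Flag retained sites where (N − V)/N exceeds the overall discard fraction, here 0.10, and recompute the tables without them. Many will be flagged by chance, but the group can be less accurate.
5. If the losses affect her conclusions, test a looser threshold or a different caller. Good performance by another caller would not establish that switching off her own filter is safe.
6. Where bisulfite data exist, inspect lost, flagged and unflagged sites separately. A comparison limited to shared sites conceals the loss.

The 10% allowance has a narrow basis and may change with the model, chemistry or strand pooling. She should return to random thinning only if her per-site failure counts look binomial.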